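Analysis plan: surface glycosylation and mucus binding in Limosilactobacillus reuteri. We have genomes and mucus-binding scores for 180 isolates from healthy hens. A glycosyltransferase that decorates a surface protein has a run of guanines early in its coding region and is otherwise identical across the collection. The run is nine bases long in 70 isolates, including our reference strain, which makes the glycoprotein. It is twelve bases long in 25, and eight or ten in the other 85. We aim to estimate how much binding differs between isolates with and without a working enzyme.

Keep the 25 twelve-base isolates out of the active group until their allele has been tested. Their reading frame is intact, but the enzyme has an extra amino acid, and even one added glycine can abolish activity. If they are inactive, grouping by frame would mislabel about a quarter of the active group and could dilute a real binding difference.

1. Record frame and function separately. Code nine bases as ON, eight and ten as OFF, and twelve as missing.
2. Make the provisional comparison between the 70 ON and 85 OFF isolates. Repeat it with the 25 assigned to each group in turn.
3. Test several independent twelve-base isolates by mass spectrometry, alongside nine-base and frameshifted controls. Recheck tract length in those cultures and confirm that the surface protein is present.
4. Assign the allele ON if the sugar is consistently found, or OFF if it is consistently undetectable, then refit. If isolates disagree, examine other pathway genes.

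Evidence for this sensitivity comes from one enzyme, so twelve bases may well prove active here.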